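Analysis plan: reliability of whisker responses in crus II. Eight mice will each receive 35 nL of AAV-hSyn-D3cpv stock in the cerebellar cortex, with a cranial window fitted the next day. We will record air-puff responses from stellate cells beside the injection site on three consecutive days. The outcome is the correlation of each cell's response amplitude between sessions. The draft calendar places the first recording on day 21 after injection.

These interneurons are bright by days 3–4 but may remain usable only until about day 6, or day 12 with mannitol. By day 21, many could be dead. We will therefore give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before the virus and schedule backward from a conservative day-10 deadline. The latest start is 10 − (3 − 1) × 1 = day 8, so we will record on days 6–8. Habituation will precede surgery, and head-fixation training will follow three days of recovery. Because the timings rest on limited evidence, pilot stacks checking for axonal beading will confirm the deadline.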